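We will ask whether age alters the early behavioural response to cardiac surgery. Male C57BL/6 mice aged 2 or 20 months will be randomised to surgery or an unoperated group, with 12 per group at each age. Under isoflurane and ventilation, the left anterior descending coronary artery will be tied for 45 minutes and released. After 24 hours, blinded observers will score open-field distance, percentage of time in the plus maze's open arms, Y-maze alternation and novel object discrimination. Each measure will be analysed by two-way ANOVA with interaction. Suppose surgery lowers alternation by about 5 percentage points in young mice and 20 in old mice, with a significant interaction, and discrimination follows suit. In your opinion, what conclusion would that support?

I first wonder whether old mice simply score worse anyway. Each age has its own controls, however, so the interaction already subtracts that difference. A baseline near chance could distort the comparison, but would compress the old animals' decline and could hardly create the extra 15 points.

Next I consider what else the procedure does. Isoflurane, ventilation, cooling, chest opening and any analgesic can all affect behaviour, especially in old animals. These could contribute substantially, but they belong to the surgical experience being tested. They matter if I attribute the effect specifically to coronary ischaemia, which would require a sham thoracotomy.

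Pain or sedation could also reduce exploration at 24 hours. Both memory scores are ratios, so moderate slowing should not produce this gap. Mice would need to make very few arm entries or barely inspect the objects, which I can check alongside open-field distance.

Provided exploration is adequate, I would conclude that age worsens the early decline in spatial working memory and object recognition performance after this operation in male mice, by about 15 percentage points for alternation. That applies to the whole procedure at 24 hours and does not establish lasting impairment or a heart-specific mechanism.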